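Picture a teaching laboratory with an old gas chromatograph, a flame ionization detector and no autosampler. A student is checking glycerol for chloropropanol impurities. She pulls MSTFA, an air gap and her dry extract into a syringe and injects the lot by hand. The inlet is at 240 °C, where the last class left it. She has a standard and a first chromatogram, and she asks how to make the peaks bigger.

Tell her to cool the inlet to about 100 °C. Her liner is her reaction vessel, and MSTFA, boiling near 130 °C, probably escapes a hot one before reacting fully. Go much colder, though, and reaction and transfer suffer. Even at the optimum, she should expect under half the response of a fully derivatized standard. With a programmable inlet, starting at 60 °C, climbing 2 °C/s to 250 °C and staying splitless for 120 seconds could give half or more. Experience varies between laboratories, so have her compare replicate raw areas from 50 to 250 °C.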